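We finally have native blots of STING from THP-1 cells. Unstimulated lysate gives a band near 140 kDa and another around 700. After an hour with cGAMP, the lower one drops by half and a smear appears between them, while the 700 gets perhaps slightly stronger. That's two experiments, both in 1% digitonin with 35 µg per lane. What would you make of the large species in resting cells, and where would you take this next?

My best guess is that the 700 kDa species is resting STING associated with other ER proteins or held in an incompletely solubilised membrane patch. Its size alone doesn't establish an active oligomer. The 140 kDa band plausibly represents the dimer plus detergent and lipid, and its loss into a smear fits cGAMP-driven oligomerisation. I wouldn't interpret the slight increase at 700 yet.

First, run STING knockout or knockdown lysate, because a band that barely responds could simply be cross-reactivity. A second antibody against another epitope is a useful stopgap. Alongside, compare 0.5%, 1% and 2% digitonin and 1% DDM at fixed protein concentration, clear at 100,000 g for 30 minutes, and load 10 to 15 µg. Loss after harder clearing or more digitonin suggests poor solubilisation, while loss only in DDM is compatible with a fragile complex.

Then try 0, 15, 30, 60 and 120 minutes of cGAMP, with parallel SDS blots for total STING, phospho-STING (Ser366) and phospho-TBK1. These will reveal basal activation and show whether degradation contributes to the lower band's decline. Nonreducing samples, lysed with 10 to 20 mM N-ethylmaleimide, add a readout of disulfide-linked activated STING.

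If the large band proves specific and robust, immunoprecipitation and mass spectrometry against the knockout control would be the way to identify its partners.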